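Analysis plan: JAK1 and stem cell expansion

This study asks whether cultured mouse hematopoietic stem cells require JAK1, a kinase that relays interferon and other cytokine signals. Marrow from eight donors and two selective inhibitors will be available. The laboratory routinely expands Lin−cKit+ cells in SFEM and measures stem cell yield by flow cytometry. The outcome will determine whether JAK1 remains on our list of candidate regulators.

Stem cell yield reflects the signals a culture generates as well as those we supply. Albumin-containing SFEM promotes differentiation and inflammatory cytokine secretion, which can mask interferon-linked dependencies despite dose escalation. We will therefore not call JAK1 dispensable without testing it in low-inflammation polyvinyl alcohol (PVA) medium.

1. Every donor will contribute vehicle and inhibitor cultures in both media. PVA medium will comprise F-12, 0.1% PVA, insulin-transferrin-selenium-ethanolamine, 10 ng/ml SCF and 100 ng/ml TPO. We will plate 100,000 cells/ml on fibronectin under 5% oxygen and renew two-thirds of the medium, including drug, every two to three days.
2. Titration in PVA will identify the lowest effective dose, and the second compound will provide confirmation. APEX1 nuclease inhibition will serve as a control expected to impair growth in either medium.
3. Lineage staining and supernatant CCL5, IL-1β and IFN-β will establish whether the environments differ.
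4. The endpoint will be absolute Lin−Sca-1+cKit+CD150+CD48− numbers on days 3 and 7, since frequencies can conceal losses.
5. With R defined as inhibitor count divided by vehicle count, the primary analysis will test donor-level log(R in PVA) − log(R in SFEM) against zero on day 7. Negative values will indicate greater inhibition in PVA.
6. To probe compensation, vehicle and inhibitor cultures in PVA will receive 160 ng/ml IFN-γ. Each will be normalized to its counterpart without IFN-γ, and only a benefit specific to inhibited cells will count as rescue. We will add EPCR+CD34− gating because interferon raises Sca-1. IFN-γ itself signals through JAK1, so failed rescue will be inconclusive.
7. Interferon-response transcripts will be measured in both media. If suppression occurs only in PVA, free-drug measurements will help separate compensation from albumin binding.

Evidence for compensation is limited, and masking may not apply to JAK1. Conclusions will be restricted to the media tested, and functional claims will require transplantation.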